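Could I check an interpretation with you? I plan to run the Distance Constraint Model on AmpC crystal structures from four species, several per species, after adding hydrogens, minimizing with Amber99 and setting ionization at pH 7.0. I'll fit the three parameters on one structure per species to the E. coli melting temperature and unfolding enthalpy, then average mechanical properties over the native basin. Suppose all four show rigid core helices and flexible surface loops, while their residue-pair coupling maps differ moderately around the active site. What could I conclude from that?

The first thing I would weigh is the fitting. Three parameters against two measurements leave a range of acceptable solutions, so each species could land on different values. Could that create your patterns? The parameters act across the whole protein, changing how many hydrogen bonds and native torsions are present, while the structure determines where those constraints sit. Core helices have roughly one backbone hydrogen bond per residue plus tertiary contacts, whereas exposed loops have far fewer. Reversing that ordering would take a drastic change, and fitting every enzyme to the same melting behaviour keeps them at comparable points on their folding landscapes. Marginally rigid regions can respond more, but parameter drift should mostly strengthen or weaken coupling broadly. A few alternative good fits would show whether any local feature moves.

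The input coordinates deserve more attention. An enzyme of about 360 residues has several hundred hydrogen bonds, and as a rough estimate, tens of marginal ones may differ between crystals of the same protein. Near a rigidity threshold, just a few can join or separate clusters, and bound ligands can rearrange them around the active site. Your several structures per species provide the right yardstick, because a species difference should recur across them and exceed their spread, ideally at matched ligand state.

You could conclude that the model predicts a conserved backbone flexibility pattern, as expected for a shared fold, with moderate variation in mechanical coupling around the active site. Where that variation exceeds the within-species spread, it is reasonable to attribute it to differences in the enzymes' constraint networks, and the fitted parameters are unlikely to be its main source. These remain predictions at matched stability. They say nothing about real melting temperature differences, since you imposed the E. coli values, and any link to catalysis or allostery would need experiments.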